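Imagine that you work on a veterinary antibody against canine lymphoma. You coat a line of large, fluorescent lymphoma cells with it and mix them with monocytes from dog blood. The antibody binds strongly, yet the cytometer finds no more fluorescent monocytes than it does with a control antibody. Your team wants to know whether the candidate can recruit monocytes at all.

First ask whether the meal fits. Human monocytes can fail to engulf antibody-coated CEM-NKr cells while ingesting smaller primary T cells, probably because of size. Your large line is therefore unvalidated, and its flat curve cannot condemn the antibody. Run it beside small primary dog lymphocytes that carry the antigen, keeping the monocytes and doses identical. For each target, subtract the percentage of positive monocytes with irrelevant antibody from that with your candidate. Findings vary between laboratories and may not transfer to dogs, so let that direct check decide.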